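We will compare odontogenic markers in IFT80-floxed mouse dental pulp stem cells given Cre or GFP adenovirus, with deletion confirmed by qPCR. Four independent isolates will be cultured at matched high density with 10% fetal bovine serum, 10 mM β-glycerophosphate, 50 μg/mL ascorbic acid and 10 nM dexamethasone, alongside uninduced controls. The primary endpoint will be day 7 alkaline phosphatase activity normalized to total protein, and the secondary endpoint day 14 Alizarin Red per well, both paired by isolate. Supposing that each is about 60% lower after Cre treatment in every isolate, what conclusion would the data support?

My first thought is about cell number. IFT80 is needed to build primary cilia, and losing it could slow proliferation, leaving fewer cells to deposit mineral. That matters most for Alizarin Red, which is measured per well. But the cultures start at matched high density, so they should reach confluence early, with limited room to diverge. To explain a 60% reduction by numbers alone, I would need the knockout wells to hold only about 40% as many cells, which would be a conspicuously depleted layer. Even then, it wouldn't directly explain the primary endpoint, because alkaline phosphatase is normalized to protein. Density can influence differentiation itself, but a modest gap between confluent cultures is unlikely to produce so large a fall. I would expect cell number to contribute a little to the mineral result at most, and the protein yields will already show any gross difference.

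I also wonder about the treatment itself. The GFP virus controls for adenoviral infection, though not for Cre acting on other DNA. Heavy Cre expression can cause damage, but this usually shows up as growth arrest or cell loss. At a matched, well-tolerated dose, I think it is an unlikely source of a 60% reduction in enzyme activity per unit protein. Cre treatment of non-floxed cells would settle it if the cultures looked unhealthy.

Taken together, I have confirmed deletion, an early normalized marker and a later mineral readout that agree in all four isolates, with uninduced cultures to establish the response to induction. I would conclude that IFT80 is required for normal odontogenic differentiation and mineralization of mouse dental pulp stem cells in culture, with its loss substantially impairing both. These markers are shared with osteoblast differentiation, so a claim about odontoblast identity specifically would need something like DSPP, and the data don't yet identify the signaling pathway responsible.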